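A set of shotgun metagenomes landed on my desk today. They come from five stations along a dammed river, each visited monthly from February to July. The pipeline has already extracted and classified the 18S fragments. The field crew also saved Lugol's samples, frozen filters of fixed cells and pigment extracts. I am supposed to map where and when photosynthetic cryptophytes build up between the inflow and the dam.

These data arise when nuclear ribosomal gene fragments are named after their closest references, whether or not the source cell had a chloroplast. Skipping PCR doesn't change that. Even if I discard the known heterotrophs, CRY1 and Goniomonas, abundant aplastidic cells may remain under names like Cryptomonas or Teleaulax. I could map a bloom where few phototrophs lived. My map must therefore come from cells scored for plastids.

1. I'll match preserved samples to each metagenome. The filtered cells should have been fixed with Lugol, formaldehyde and thiosulfate, collected on 0.8 µm filters within 24 hours, and frozen.

2. I'll count and measure chloroplast-bearing cryptophytes from the Lugol's bottles in settling chambers. Concentration times mean cell volume, summed across taxa, gives biovolume.

3. I'll run CARD-FISH, which is fluorescence in situ hybridization with signal amplification, using the general probe CryptoB and, separately, a CRY1 probe. After DAPI staining, every positive cell gets scored for chloroplast autofluorescence. I must verify probe specificity and that known phototrophs still fluoresce after processing.

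4. Plastidic positives divided by all DAPI-stained eukaryotes, multiplied by eukaryotes per milliliter, gives their concentration. I'll repeat this for aplastidic positives and subtract CRY1 to estimate what excluding that lineage misses.

5. I'll map plastidic concentration or biovolume by station and month, keeping any depths apart. Aplastidic cells and reads get their own panels.

6. I'll compare peak timing and height with pigments, preferably the cryptophyte marker alloxanthin. A peak seen only in reads suggests heterotrophs, though copy number and shifts in other taxa also matter. No fixed correction will work, because the plastidic fraction changes.

The evidence behind this concern is narrow, and the hidden cells' affiliation is inferred. My aplastidic counts will show how much it matters in this river. Wherever preserved cells prove unusable, I'll label the reads as plastidic and aplastidic cryptophytes combined.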